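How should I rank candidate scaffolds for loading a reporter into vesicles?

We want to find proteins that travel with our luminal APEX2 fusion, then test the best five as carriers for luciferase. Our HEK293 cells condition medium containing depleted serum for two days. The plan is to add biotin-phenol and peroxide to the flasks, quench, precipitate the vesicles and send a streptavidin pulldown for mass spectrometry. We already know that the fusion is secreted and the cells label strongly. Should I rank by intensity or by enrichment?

Your vesicles will still be dispersed in the medium when the peroxide arrives. Under those conditions they can acquire no detectable biotin, even with the fusion inside and well-labelled cells underneath. Either ranking could then select whatever precipitates and sticks to beads. Dilution is the proposed cause, though cells and medium might also consume peroxide or quench radicals. Precipitating afterwards does not repair this, so move the reaction to after pelleting.

Harvest the 48-hour medium with no labelling reagents in it, and label the cells separately if you need them. Remove debris with 10 minutes at 300 × g followed by 20 minutes at 2,000 × g. Leave out the 10,000 × g spin to keep larger vesicles. Reduce the volume about tenfold by ultrafiltration and make polymer pellets, including spares for controls.

Keeping the pellet intact and in place, incubate it in 500 µM biotin-phenol for 30 minutes, then pulse with 1 mM H2O2 for one minute. Quench and gently wash with 10 mM ascorbate, 5 mM Trolox and 10 mM azide, and lyse in RIPA containing the same mixture.

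Run about 25 µg on a streptavidin-HRP blot beside a pellet that received no peroxide. You need a clearly stronger smear. Do this before paying for proteomics, because the procedure rests on limited blot evidence and no minimum vesicle concentration is known. Check also for the fusion, Alix and CD81, and for the absence of calnexin. Scarce fusion calls for checking pellet loss and starting with more medium.

Next, capture on streptavidin beads and verify that the signal is strong in the eluate and faint in the flow-through. Process an unlabelled pellet identically, and rank by reproducible enrichment over it. Your top five will be co-packaging candidates rather than proven binders, because the roughly 20 nm reach spans much of a small vesicle.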